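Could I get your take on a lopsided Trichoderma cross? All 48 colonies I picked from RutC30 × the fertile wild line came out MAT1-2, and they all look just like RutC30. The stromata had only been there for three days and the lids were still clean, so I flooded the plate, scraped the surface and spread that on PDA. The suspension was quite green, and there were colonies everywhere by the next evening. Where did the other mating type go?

You almost certainly plated RutC30 conidia, so the other mating type is probably still in the unripe stromata. Trichoderma reesei conidia are green, whereas its ascospores are colourless, and three-day-old stromata with clean lids are unlikely to have fired yet. RutC30 is MAT1-2, so clones of it explain both the PCR and the uniform appearance. These 48 tell you nothing about segregation, and the stromata suggest that mating worked.

If the original plate is still in decent condition, drain it, fit a fresh lid and keep incubating. I'd also set up fresh crosses now, since flooding will have spread conidia everywhere. Inoculate the parents a few centimetres apart on malt extract agar and keep them at about 22 to 25 °C with 12 hours of light a day, without sealing them tightly. Discharge usually starts around two to three weeks after inoculation, so go by the appearance of dark ostioles on the stromata and a pale deposit on the lid.

Once they are firing, put on a fresh sterile lid for a day and avoid knocking the plate. Keep it lid uppermost so that loose conidia don't fall onto the collecting surface. Rinse only the lid with a few hundred microlitres of sterile 0.05% Tween 80 and check a drop under the microscope. The suspension should have no green tinge. Spread dilutions on PDA, adding 0.1% Triton X-100 to keep colonies compact, then pick well-separated ones, including latecomers, and purify them by single-spore isolation.

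Type about 16 first, alongside both parents. You should see both mating types and a range of appearances. RutC30 carries chromosome rearrangements, so expect some dead spores and odd growers even from a good harvest. True progeny may also be well under half MAT1-2, possibly because of those deaths. If you need a set number of that type, allow about four isolates for each one wanted, plus spares, and adjust once you have typed 50 to 100.

If nothing reaches the lid by four weeks, rinse a mature stroma well, cut it open and look for asci. If they contain spores, tease out the perithecial contents and plate those. If they are empty, repeat alongside a known fertile pair to check your conditions.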